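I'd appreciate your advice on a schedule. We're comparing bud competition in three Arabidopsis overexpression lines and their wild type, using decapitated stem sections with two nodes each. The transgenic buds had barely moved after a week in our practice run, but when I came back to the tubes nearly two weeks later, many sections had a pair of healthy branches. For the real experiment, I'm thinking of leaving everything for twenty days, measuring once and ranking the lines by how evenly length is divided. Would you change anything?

The same pair of final lengths can come from buds that grew simultaneously or from buds that grew one after the other. Only the first suggests weak competition. A leader may suppress its neighbor almost completely, cease growing and be nearly matched by day 20, so your ranking could put a strongly competing line last.

Keep the twenty days, but record both buds every day. Draw each section's course with the lower bud's length on x and the upper bud's on y. Sort the courses into diagonal (shared growth), axis-bound (lasting dominance), and axis-bound with a sharp turn toward the diagonal (catch-up). Make the proportions in these classes your main comparison, using growth curves to verify that late buds took off as their leaders faded.

Then calculate the relative growth index, longer/(longer + shorter), for sections where a bud passed about 2.5 mm/day, reporting the fraction that did. If a line's index climbs and then drops, its final value understates competition. We can't predict whether your lines will do this, but wherever the courses show no catch-up, your day-20 score remains useful.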